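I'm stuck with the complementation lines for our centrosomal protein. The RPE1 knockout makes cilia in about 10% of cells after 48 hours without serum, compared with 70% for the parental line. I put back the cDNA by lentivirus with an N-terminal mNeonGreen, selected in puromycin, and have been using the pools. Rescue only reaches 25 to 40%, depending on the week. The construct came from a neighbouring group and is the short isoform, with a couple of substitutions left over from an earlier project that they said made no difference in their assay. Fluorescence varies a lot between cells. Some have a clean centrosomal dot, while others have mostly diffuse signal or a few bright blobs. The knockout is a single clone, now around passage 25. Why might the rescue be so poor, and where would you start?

Uneven expression is my first suspect, since blobs suggest overexpression and pools drift. Start by scoring cilia in your starved pool separately for cells with clean dots, diffuse signal and blobs.

1. If cells with clean dots approach 70%, dosage is the problem. Sort dim cells or use a weaker or inducible promoter, aiming for endogenous levels.
2. If they also rescue poorly, suspect the isoform, substitutions or tag, since your neighbours' assay may not test ciliogenesis. Sequence the plasmid, revert the substitutions and compare both isoforms untagged. I would start that cloning now.
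3. If untagged wild type also fails, suspect the clone. Thaw an early passage, test for mycoplasma and try two independent knockouts.

Match confluence throughout and run parental cells every time, as density could explain the weekly swings.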